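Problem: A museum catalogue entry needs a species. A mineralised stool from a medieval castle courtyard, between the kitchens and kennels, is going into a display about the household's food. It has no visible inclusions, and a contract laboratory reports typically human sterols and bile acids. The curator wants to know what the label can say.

Caution: Those lipids leave a hound possible, however unremarkable the object looks. Their error rate is unknown.

Action: Have 0.25 g of the interior shotgun sequenced. Compare deduplicated dog and human read counts alongside blanks, courtyard soil and reliably attributed specimens. Authenticate both species by short fragment length and terminal C-to-T damage.

Label: Write "human" if DNA supports the chemistry. If dog reads predominate, write "possibly canine", record the conflict and drop claims about the household's meals. If sequencing fails or sampling is refused, use "human-like lipid profile, producer unconfirmed".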